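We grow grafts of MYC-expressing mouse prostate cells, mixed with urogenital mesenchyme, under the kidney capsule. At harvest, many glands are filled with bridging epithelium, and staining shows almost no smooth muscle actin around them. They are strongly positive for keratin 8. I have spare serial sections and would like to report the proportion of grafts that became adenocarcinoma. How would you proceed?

Use the spares for keratin 5 or p63, alongside benign prostate. Keratin 8 marks confined and invasive lesions alike, and in MYC-transgenic prostate, muscle vanishes from cribriform glands before basal cells do. Count a graft as adenocarcinoma only where infiltration accompanies total basal loss, rechecked deeper in the block. Search cribriform edges for little stromal nests and report them apart as apparent microinvasion, expecting less atypia than in intraepithelial neoplasia. Grafts may behave differently from intact glands, so first compare calls with and without the basal marker in a few.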